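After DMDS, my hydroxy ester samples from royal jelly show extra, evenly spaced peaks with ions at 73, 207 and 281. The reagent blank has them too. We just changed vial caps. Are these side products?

No, those are almost certainly siloxanes, and the new caps are the likeliest source. Evenly spaced peaks with 73, 207 and 281 are typical of silicone oligomers, and their presence in the reagent blank shows they aren't coming from the royal jelly. DMDS and solvents such as hexane or ether readily extract silicone, especially during a warm incubation or once the PTFE facing has been pierced.

To confirm it, run reagent blanks with the old and new caps side by side, plus plain solvent from a vial covered only with foil. If only the new cap gives the series, you have your answer. For a quicker check, soak one new septum in hexane for an hour and inject a diluted portion. Do future reactions in glass with solid, PTFE-lined screw caps, keep them upright, and transfer to autosampler vials only after workup. Go back to the old caps for injection, and replace pierced ones before storage.

If the foil-covered solvent shows the peaks too, do a run without an injection. Peaks there point to the inlet septum or crumbs in the liner, so change both. If that run is clean, replace the solvent and syringe washes and check the wash vial septa. Ordinary column bleed gives a rising baseline rather than separate peaks, so the column is unlikely to need attention.

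Your existing samples are probably still usable. Plot 207, 281 and 355 to mark the contaminants, then use extracted ions for your adducts' cleavage fragments, checking that those are absent from the blank at the same retention times. If you silylated the hydroxyls, don't reject a peak on 73 alone, because your real products will give it too. A genuine adduct should show a pair of fragments that add up to its molecular mass, often with 61 as well. You only need to repeat a sample if a siloxane overlaps a peak you need and there is no clean ion to use.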